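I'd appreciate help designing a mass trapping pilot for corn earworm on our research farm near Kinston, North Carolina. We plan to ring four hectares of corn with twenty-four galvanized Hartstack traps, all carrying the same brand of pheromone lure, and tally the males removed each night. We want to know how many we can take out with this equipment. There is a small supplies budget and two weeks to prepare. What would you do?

Spend the budget on cheesecloth. A male approaching at night responds to the trap's shade as well as its odor, so bare cones would understate what you can remove. At corn edges in your state, white-wrapped cones catch more. The improvement can be about 1.4-fold, 1.8-fold or fivefold, and we can't yet say what produces one rather than another. Keep fivefold out of your projections.

1. Obtain white and yellow cloth, since yellow can rival or exceed white. Use fabric that has been dyed, fixed and washed without detergent. Skip green, which doesn't reliably beat bare wire. Avoid spray paint too, as its smell may interfere, although that rests on anecdote.

2. Wrap two traps in white and two in yellow, covering both the cone and the collector. Take most care over this, because a wrapped collector on a bare cone gives no clear gain. Leave two more traps bare.

3. Set out two blocks along the corn, each holding all three types 20 m apart. Add blocks if you have the labor.

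4. Trap for six nights. Empty and count every morning, rotate positions each night, and swap lures among traps so that neither a lucky spot nor a strong lure picks the winner.

5. For each night, divide each type's catch by the combined catch of all three. Look for a wrap whose share stays above the bare share across nights and blocks.

6. Keep these counts separate from the farm's spray decisions. Thresholds developed for bare traps can't be assumed to fit wrapped ones.

Should your crew prefer not to handle cloth, a white plastic top can roughly double a wire cone's catch, making it about as good as a commercial white nylon cone.

After the sixth night, convert all twenty-four traps to a wrap that has consistently beaten bare wire. If neither has, run the pilot bare.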